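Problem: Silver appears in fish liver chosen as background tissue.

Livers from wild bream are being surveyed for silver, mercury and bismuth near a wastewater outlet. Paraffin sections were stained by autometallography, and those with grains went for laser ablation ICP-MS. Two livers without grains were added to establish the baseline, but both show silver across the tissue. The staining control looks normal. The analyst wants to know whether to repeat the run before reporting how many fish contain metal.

**Likely cause:** Both readings may be correct. Grains grow only on reactive inorganic deposits, such as sulfides and selenides, while the mass spectrometer counts an element however it is bound. A very sensitive stain can thus miss plentiful metal, and choosing fish by their staining leaves such animals uncounted.

**Remedy:**

1. Return every unstained liver to the mapping queue. This is the correction that most affects the count. Each fish needs both tests on adjacent sections, and a clear stain does not qualify a liver as a blank.
2. Confirm that each staining batch included a known positive. Examine a counterstain-only slide so that natural pigment is not scored as grains, and apply one fixed grain threshold.
3. Collect silver-107, mercury-201 and bismuth-209, plus phosphorus to show cellularity. Try 7 µm sections and a 50 µm spot.
4. Read the maps with the staining results hidden. Set cutoffs from blanks and surrounding tissue, accept only signal that follows anatomy, and be wary of cut edges.
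5. Compare questionable silver with silver-109 to check for interference, and inspect processing blanks for contamination.
6. Tabulate all four outcomes. With sound controls, a positive map alone suggests an undevelopable form, and a positive stain alone suggests deposits below the ablation limit. Two negatives mean that metal was undetected.
7. Calculate the miss fraction as map-only fish divided by all stain-negative fish, with a binomial confidence interval.
8. When both tests are positive, regard the mapped elements as possibilities for the grains. Strip silver from a neighbouring section with potassium cyanide, following local cyanide precautions, and stain again. Loss of grains favours silver, and persistence favours mercury or bismuth.

**Limits:** Experience is slim and comes from the human locus ceruleus, where about half or more of unstained cases can be expected to map positive. Bream liver needs its own estimate from step 7. Proving chemical form requires speciation analysis.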